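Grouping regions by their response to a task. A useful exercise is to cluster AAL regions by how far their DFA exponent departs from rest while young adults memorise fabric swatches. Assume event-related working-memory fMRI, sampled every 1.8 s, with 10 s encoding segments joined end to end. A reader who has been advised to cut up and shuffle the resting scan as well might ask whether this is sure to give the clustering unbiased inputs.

It is not guaranteed, because shuffled rest still differs from task segments in order and gaps. It is nevertheless the baseline to use. In such data, joining generally lifts the exponent above the intact task value, shuffling lowers rest slightly, and most of the gap disappears. Subtracting intact rest would compare differently processed signals. Cut an equal length of rest into nonoverlapping 10 s pieces, shuffle them, and fit both conditions over the same small scales. Cluster the regional encoding-minus-shuffled-rest values, report their global mean, and label the clusters as patterns of difference between conditions.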